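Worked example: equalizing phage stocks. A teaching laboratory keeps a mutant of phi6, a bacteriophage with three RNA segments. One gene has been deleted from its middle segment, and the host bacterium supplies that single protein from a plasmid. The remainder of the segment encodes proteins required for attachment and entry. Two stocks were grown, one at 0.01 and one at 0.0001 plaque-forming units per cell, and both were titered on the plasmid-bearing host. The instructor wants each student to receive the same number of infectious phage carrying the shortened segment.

Dilute the stocks to the same plaque titer. Count replicate plates, and calculate plaque-forming units per milliliter as the mean plaque count divided by the product of the plated volume in milliliters and the dilution, written as a fraction. The volume for each student is the desired number of plaque-forming units divided by that titer.

Growth in a complementing host sometimes makes this calculation misleading. If the host provides everything a defective segment once contributed, particles can do without that segment and still form plaques. Very dilute inocula then probably allow such particles to accumulate, because co-infection seldom restores what they lack. This is a concern for influenza particles with a segment 1 deletion grown in PB2-expressing cells.

In the present example, the plasmid replaces only one protein. The shortened segment remains the sole source of the attachment and entry proteins, so a phage without it cannot spread to form a plaque. The plaque count therefore measures what the instructor wants in both stocks, and no correction for segment content is needed.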